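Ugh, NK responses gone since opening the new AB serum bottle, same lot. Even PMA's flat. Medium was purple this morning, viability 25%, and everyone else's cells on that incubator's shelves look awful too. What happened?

The incubator has almost certainly lost its CO2. Purple medium is alkaline, which would explain the dead cells and flat PMA response, and your serum can't have harmed everyone else's cultures. Move anything worth saving to another incubator in fresh, equilibrated medium, and warn the other users.

Then check these in order:

1. The supply may be empty or shut off. Check the cylinder gauge, regulator, changeover valve and tubing, especially if the display reads low.
2. The door may have been ajar or its seal may be leaking. Look at the gasket and alarm log, since a leak can also drain the cylinder.
3. The sensor or inlet valve may have failed. Measure CO2 with an independent analyser even if the display says 5%, and arrange recalibration or repair if it's wrong.

Check the temperature and water tray too. Without an analyser, put a dish of fresh medium in this incubator and another in a working one, then compare their colour after a few hours.

Discard this run and distrust any others since the responses disappeared. Once CO2 has held overnight, thaw a spare control vial and test medium alone, K562 and PMA/ionomycin before risking study samples. Keep the serum, and only compare it with another bottle if responses stay flat in a good incubator.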